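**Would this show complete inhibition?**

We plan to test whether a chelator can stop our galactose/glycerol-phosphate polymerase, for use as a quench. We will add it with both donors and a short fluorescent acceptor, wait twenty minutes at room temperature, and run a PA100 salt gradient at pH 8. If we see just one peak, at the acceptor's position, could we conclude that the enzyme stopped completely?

**Best answer**

That inference identifies a peak's contents by location, although unlike molecules can share a location. Replication researchers meet this when a band attributed to restarted DNA also contains lagging-strand copies. Why those survive the enrichment is unknown, but a second gel dimension exposes them.

Here, residual activity would make short chains. Galactose shifts these earlier and glycerol-phosphate later, so five repeats can pass for none. You could approve a leaky quench.

Run treated samples on 25% polyacrylamide beside no-enzyme, untreated and known short-product controls. Image the tag, then stain with Alcian blue and silver. Claim no detectable extension only if the standards resolve and the treated lane matches the no-enzyme lane.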